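An X-ray scientist would naturally assume that peptide fibrils without the usual 4.8 Å peak contain no β-sheets. Yet some sheet-built fibrils lack that peak, possibly because they pack obliquely. Infrared spectroscopy still reveals their sheets.

Likewise, an antibody catalogued against a region common to versions of the fly protein Mmp1 misses one version, probably because it really binds a variable stretch next door. The physics differs, but both tests depend on something only some forms possess.

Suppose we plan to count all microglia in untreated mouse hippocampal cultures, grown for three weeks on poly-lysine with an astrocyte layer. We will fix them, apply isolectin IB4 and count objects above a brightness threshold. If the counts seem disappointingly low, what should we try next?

Again one signal stands for several forms, so silence needn't mean absence. Lectin brightness is our X-ray peak, and ramified microglia may be our overlooked variant. In mixed rat cortical cultures they can fade into the background while round, activated cells shine. Suspect that in mouse before blaming the culture.

Lowering the threshold would admit background too, so change the detector. Stain for Iba1, starting at 1:800 and titrating until thin processes are clear. Score IB4 alone on double-stained coverslips, then uncover Iba1. If the suspicion is right, additional branched cells should appear. Take the total from Iba1-positive cell bodies with nuclei, and use IB4 for the round subset.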